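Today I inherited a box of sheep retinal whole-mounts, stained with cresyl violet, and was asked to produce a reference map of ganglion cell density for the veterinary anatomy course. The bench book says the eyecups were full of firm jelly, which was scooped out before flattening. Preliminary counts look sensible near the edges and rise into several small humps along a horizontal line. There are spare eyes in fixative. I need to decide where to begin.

That firm jelly is vitreous, and scooping may have left some over the streak. In fish, remnants can weaken staining enough to break a streak into humps and cut its apparent peak by half or more, with normal edge counts. I cannot assume the same size of error in sheep, so I will compare staining along that line with the edges. Dark, scattered cells can be counted. Pale stretches are missing data, however finely I sample. If I find them there, I will gently clear a spare retina and verify even staining before mapping.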